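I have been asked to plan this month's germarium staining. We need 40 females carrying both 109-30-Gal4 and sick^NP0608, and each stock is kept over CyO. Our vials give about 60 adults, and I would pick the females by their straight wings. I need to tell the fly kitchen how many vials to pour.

Wing counts reflect which zygotes form and which survive. A quarter will inherit both chromosomes, normally making one third of adults because CyO homozygotes die. But 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal NP0608 allele. I am really crossing two *sick* mutants, so I expect about zero straight-winged females, however many vials we pour. That lethality was reported without counts, so I can check a pilot vial for rare survivors. For staining, I will propose crossing the driver to a reporter, or to *sick* RNAi for loss of function.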